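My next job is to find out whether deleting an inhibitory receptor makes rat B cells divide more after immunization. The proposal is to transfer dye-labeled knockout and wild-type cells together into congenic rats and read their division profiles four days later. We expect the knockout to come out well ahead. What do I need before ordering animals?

My baseline cells will share a rat with a potentially stronger competitor. In mice, wild-type B cells beside HVEM-deficient ones can divide less, explaining most of the gap, and can carry an affinity-improving mutation more often. For rats, that is reason to check. I need matched hosts receiving wild-type littermate cells with the same reference preparation. Using each population's highly divided fraction, I'll compare knockout with littermate, and reference with reference, with confidence intervals across rats. I'll order equal numbers for both mixes.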